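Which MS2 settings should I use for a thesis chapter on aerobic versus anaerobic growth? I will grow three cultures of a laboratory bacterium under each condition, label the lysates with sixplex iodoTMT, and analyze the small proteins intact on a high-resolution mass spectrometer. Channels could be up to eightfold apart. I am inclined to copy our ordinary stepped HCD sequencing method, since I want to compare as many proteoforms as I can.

Sequencing well does not guarantee quantifying well. With small E. coli proteoforms at that spread, stepped HCD at 30/40/50% leaves about three in four cysteine-containing identifications short of a reporter or more, however good the other ratios look. If, as seems likely, those energies free too few reporters, a harder collision supplies what is lacking.

Pairing 25% CID for identification with 80% HCD for reporters roughly doubles the quantified total there, while sacrificing about 30% of identifications. Start with that pair, and keep it if your own pool yields more six-reporter proteoforms than with stepped HCD.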